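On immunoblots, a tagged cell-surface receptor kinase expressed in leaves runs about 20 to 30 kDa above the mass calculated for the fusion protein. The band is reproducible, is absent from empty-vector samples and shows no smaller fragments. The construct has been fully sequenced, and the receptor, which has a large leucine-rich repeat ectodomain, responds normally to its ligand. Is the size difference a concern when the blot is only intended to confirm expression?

No, that shift is expected. Large leucine-rich repeat ectodomains carry many N-linked glycans, each adding roughly 1 to 2 kDa, and plant receptors such as FLS2 and EFR routinely run well above their calculated mass. With a verified construct, a clean empty-vector control and a normal ligand response, your blot confirms expression. Just give the predicted and apparent masses in the legend and describe the difference as consistent with glycosylation.

Should a reviewer want proof, treat denatured extract with Endo H or PNGase F and run it beside a mock digest. The downshift may be only partial, because plant complex glycans with core α1,3-fucose resist both enzymes.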